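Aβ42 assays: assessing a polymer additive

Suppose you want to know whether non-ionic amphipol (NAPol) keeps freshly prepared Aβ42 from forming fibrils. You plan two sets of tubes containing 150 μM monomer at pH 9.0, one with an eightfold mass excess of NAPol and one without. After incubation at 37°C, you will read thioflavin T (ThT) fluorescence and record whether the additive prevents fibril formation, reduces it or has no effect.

Examine any weakly fluorescent NAPol sample by negative-stain electron microscopy before recording it as fibril-free. At this ratio and pH, ThT rises only slightly over 24 hours, while fibrils look as plentiful as they do without polymer. Going by the dye would have you label a fibril-containing tube as soluble peptide.

To find out whether fibrils are present:

1. Incubate both sets for 24 hours, so that the polymer-free control forms fibrils.
2. Dilute a portion of each to 15 μM.
3. Adsorb 5 μL on a glow-discharged carbon grid for one minute.
4. Stain for one minute with 0.75% uranyl formate.
5. Compare several fields from each sample. Fibrils rule out complete prevention. Small spheres do not prove that oligomers formed, because empty NAPol particles are about the same size.

Images cannot settle whether there is less fibrillar material, since grids can look crowded when most of the peptide is in other forms. The weak signal could reflect a real reduction or interference with dye binding. To measure the amount, try pelleting, bearing in mind that it has not been validated for this mixture:

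6. With NAPol present, confirm that preformed fibrils pellet and fresh monomer stays in the supernatant. If either check fails, do not use the spin to quantify aggregation.
7. When the polymer-free control plateaus, read both samples against matched blanks.
8. Reserve an aliquot for total peptide, centrifuge the rest, and measure total and supernatant peptide by HPLC. Subtract to obtain pelleted peptide.

If NAPol lowers fluorescence clearly more than it lowers pelleted peptide, quantify without dye. If the two fall in proportion, report reduced aggregation. If neither falls, continue with ThT. This comparison detects under-reporting without identifying its cause.

Record the presence of fibrils from the images, and enter partial inhibition only when the dye-free measurement supports it.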